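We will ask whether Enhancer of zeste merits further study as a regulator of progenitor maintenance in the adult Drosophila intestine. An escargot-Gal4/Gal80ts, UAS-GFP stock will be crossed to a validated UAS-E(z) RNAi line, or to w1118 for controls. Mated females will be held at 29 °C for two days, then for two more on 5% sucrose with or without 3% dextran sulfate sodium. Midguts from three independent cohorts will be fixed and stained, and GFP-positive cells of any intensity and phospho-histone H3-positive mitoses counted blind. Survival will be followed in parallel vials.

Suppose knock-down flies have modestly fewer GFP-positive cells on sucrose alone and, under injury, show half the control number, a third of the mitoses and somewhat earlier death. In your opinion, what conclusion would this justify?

These results would justify concluding that E(z) merits further study as a regulator of intestinal progenitor maintenance, particularly during regeneration after injury.

The observations fit together. A modest deficit on sucrose is reasonable after only four days of knock-down in a slowly renewing gut. Dextran sulfate sodium raises the demand for division, and the deficit grows accordingly. Mitoses fall further than progenitor numbers, suggesting roughly a third less division per remaining progenitor, and earlier death is consistent with poorer repair. A validated RNAi line, matched temperature shifts and blind counts in three cohorts are adequate support for this decision.

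The knock-down flies do carry an extra UAS construct, so could competition for Gal4 dim the GFP and mimic cell loss? It would have to make half the progenitors undetectable, because cells of any intensity are counted. One additional construct is very unlikely to do that with a strong driver such as escargot-Gal4. Moreover, phospho-histone H3 staining and survival do not depend on GFP brightness, so a dimmer reporter would explain neither. Competition therefore does not alter the interpretation.

The supported finding is that E(z) knock-down reduces the progenitor pool and blunts its proliferative response to injury. Whether this reflects slower division alone, or also cell death or premature differentiation, is a good question for the follow-up study.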